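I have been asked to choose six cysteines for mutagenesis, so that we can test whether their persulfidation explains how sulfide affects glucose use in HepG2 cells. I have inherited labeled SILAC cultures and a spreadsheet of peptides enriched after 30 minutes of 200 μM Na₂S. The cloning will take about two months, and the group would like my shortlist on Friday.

The mutants only make sense if treatment raises modification at those sites. Picking the strongest spreadsheet entries won't establish that, because untreated cells give plenty of enriched peptides too. A pulse this short can raise virtually nothing, even when polysulfide or hours of GYY4137 would raise most sites. Reports are mixed: in other cells, sulfide salts can increase total persulfidation over 1 to 24 hours, and the explanation is untested. I need to check our cells before ordering primers.

1. I'll pilot our pulse and a positive control, 200 μM Na₂S₄ for 30 minutes, each paired with vehicle.
2. I'll quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, mix the SILAC partners, and digest. After streptavidin capture, I'll release persulfide peptides with TCEP and alkylate with iodoacetamide.
3. I'll divide every ratio by the median for non-cysteine peptides in the unenriched input. Centering the eluate would hide a widespread increase.
4. I'll drop eluted peptides without cysteine. To check for disulfide-linked false positives, I'll count bead-retained peptides bearing both labels, expecting about 1-2%.
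5. I'll compare distributions. If both are flat, I'll troubleshoot reagents, enrichment, and normalization. If only polysulfide shifts, our pulse lacks a detectable effect here, so I'll measure total persulfidation in matched dishes and try other doses and durations. Those trials belong in cells, since purified proteins can mislead.
6. With a working condition, I'll run four replicates with label swaps. Candidates need quantification in three, a rise of at least 1.3-fold, and p ≤ 0.05 in a one-sample t-test of log ratios. A few scattered hits must also survive multiple-testing correction.

If only polysulfide works, I can offer susceptible cysteines, but I can't call them targets of our pulse. Sulfide could still affect glucose use through rare sites we miss or through other mechanisms. On Friday I'll propose the pilot.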